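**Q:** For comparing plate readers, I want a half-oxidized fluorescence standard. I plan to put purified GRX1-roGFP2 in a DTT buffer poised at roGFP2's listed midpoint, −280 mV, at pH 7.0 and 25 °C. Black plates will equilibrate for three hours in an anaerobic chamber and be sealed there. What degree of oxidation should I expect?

**Top answer:** Oxygen would be most people's concern, but your chamber takes care of it. Look instead at whether your target was established on the thing you are using. Benchmarks carry the habits of their source. Behavioural researchers who expect normal marble burying from mice nursing their pups, for instance, predict far too much.

Your benchmark comes from unfused roGFP2. If the fusion oxidizes more easily, the standard will overshoot and good readers will look faulty.

That appears to be so, although few titrations exist. Glutaredoxin's being a catalyst doesn't stop its attachment from changing the sensor, and this N-terminal fusion has a midpoint near −290 mV. Expect roughly 70% oxidation. For 50%, poise the buffer at −290 mV, taking DTT's standard potential as −323 mV, and confirm against fully reduced and oxidized wells.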